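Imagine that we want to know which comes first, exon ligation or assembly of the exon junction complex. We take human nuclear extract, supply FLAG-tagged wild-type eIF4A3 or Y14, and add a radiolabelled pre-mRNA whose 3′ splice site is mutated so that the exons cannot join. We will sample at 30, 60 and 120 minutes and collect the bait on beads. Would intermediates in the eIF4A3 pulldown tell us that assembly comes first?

In a mild buffer, they would not settle it. Cut the first exon to 15 nucleotides, removing the deposition site, and eIF4A3 still brings down the stalled RNA, presumably through spliceosomal proteins. Y14 does not.

Now include 1% Empigen BB while binding and in all the washes. The short RNA disappears from the pulldown, but stalled RNA with a full exon stays, and so does spliced mRNA. You need no UV crosslinking. Notice that even Y14 works as bait, although it touches the RNA only by way of eIF4A3. MAGOH–Y14 locks ATP-bound eIF4A3 onto RNA, and that lock likely accounts for the resistance to detergent.

So we have our baits present during splicing, and we take both exon lengths and a tag-only control through Empigen at each time point. We run the whole pulldown next to 12% of its input. Recovery is pulldown minus tag-only background, divided by input signal, times 0.12.

When both baits recover the full-exon intermediate and neither recovers the short one, we conclude that the complex can assemble before ligation.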